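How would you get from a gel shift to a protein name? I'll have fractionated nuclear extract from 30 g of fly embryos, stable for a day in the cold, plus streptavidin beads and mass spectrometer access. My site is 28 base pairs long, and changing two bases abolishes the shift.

**Best answer:** Your plan relies on a solid catching only what you designed it to catch. Yet countless slight attractions can rival one specific interaction. Lignin used as an enzyme carrier can capture nearly all the protein even with few attachment groups, probably through its water-repelling backbone.

Mutant DNA beads lack the intended binding site but are still adhesive. A single comparison with wild-type beads can lose your factor among nonspecific binders, and put enough in the control for you to dismiss it.

Use two crossed rounds to preclear both samples and draw the factor out of the control. Add poly(dI-dC), trying 15 µg/mL first. Give half the extract a cold hour on mutant beads, then move its supernatant to fresh wild-type beads. Reverse the order for the other half. Wash and salt-elute the second beads identically. This isn't widely validated, so confirm that only the wild-type eluate shifts your probe before sending the pair.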